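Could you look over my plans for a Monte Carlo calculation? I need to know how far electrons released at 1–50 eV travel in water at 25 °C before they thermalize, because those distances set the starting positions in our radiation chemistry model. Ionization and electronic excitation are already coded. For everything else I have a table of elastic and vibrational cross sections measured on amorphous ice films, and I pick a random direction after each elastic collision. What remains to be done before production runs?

Keep the vibrational losses, but replace the elastic table. Even with isotropic deflection, ice values randomize direction too slowly for the liquid, so distances can come out severalfold too long, especially below 20 eV. No single multiplier repairs every energy.

1. Obtain elastic mean free paths derived from liquid-microjet photoelectron measurements and ab initio calculations, with their matching angular distributions.
2. Convert them using σ_el = 1/(nλ_el), where n = 33.4 nm⁻³.
3. Sample θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly.
4. Verify that σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer cross section.
5. Compare with photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV. Above a few hundred eV, check roughly against continuous-slowing-down ranges.

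If distances stay long around 5–15 eV, examine transient anion capture before touching the elastic data, and report both versions. Experience differs between laboratories, so confirm through step 5 that the replacement helps in your code.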